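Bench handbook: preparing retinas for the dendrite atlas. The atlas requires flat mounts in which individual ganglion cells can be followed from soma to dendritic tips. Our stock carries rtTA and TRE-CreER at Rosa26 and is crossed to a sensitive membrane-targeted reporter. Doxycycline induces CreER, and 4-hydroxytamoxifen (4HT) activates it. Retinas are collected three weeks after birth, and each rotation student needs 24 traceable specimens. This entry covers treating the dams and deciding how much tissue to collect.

1. Check plugs every morning and start doxycycline on embryonic day 3 (E3), staying within E2–E4. This step matters most. An idle Tet promoter can lose inducibility, probably through epigenetic silencing, so starts after about E5 give few or no cells even with large 4HT doses. Waiting for visible pregnancy misses the window, while dosing from conception allows some recombination without 4HT.

2. Supply 1 mg/mL in drinking water until a day after 4HT. This is a reasonable pilot setting and has not been optimized. Other options are 0.5–2 mg/mL in water, 1.75 mg/g in food, or both.

3. Inject 4HT once, intraperitoneally, at E10–E12. Vary its dose between dams while holding doxycycline constant, so that differences can be attributed to 4HT.

4. Include two controls. Doxycycline-only litters reveal background. Litters given doxycycline from conception plus 4HT show that the alleles and detection work.

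5. Score retinas as blank, sparse (1–50 cells) or denser. Choose the regimen with the most traceable retinas, since overlapping arbors are of little use.

6. Collect at least N/p retinas across several litters, where N is the target and p is the pilot's usable fraction. For 24 specimens at p = 0.5, collect at least 48. Expect about a third to be blank even on a good regimen.

7. If whole litters are blank, verify the doxycycline start before raising 4HT. An early start does not guarantee labeling. If doxycycline-only controls are labeled, reduce the concentration or move toward E4.

8. Inspect the distribution of cells. A patch may reflect an early clone that remained inducible, so do not assume it represents one recombination event.

9. Recalibrate for every reporter, because sensitivities can differ a thousandfold. The window rests on coarse evidence from one driver, and silencing is inferred. For another locus or tissue, compare early and late starts first.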